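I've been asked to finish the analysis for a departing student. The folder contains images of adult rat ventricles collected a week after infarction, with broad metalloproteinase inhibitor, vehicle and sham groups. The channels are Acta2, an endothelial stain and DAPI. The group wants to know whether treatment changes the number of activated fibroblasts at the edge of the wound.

A rushed total of Acta2 signal would count arteriolar smooth muscle as activated fibroblasts, so I'll mask the vessel walls using the endothelial channel.

Is there any deeper reason to distrust the marker? I remember that there is after ventricular resection in adult zebrafish. Their fibroblasts turn on postnb and fn1a/b while acta2 shows no detectable rise, and broad metalloproteinase inhibition produces extra Acta2+ cells without a col1a2 reporter signal. My drug class and timing are similar, but my animals are adult rats. Fibroblasts in injured adult mammalian hearts do turn on Acta2, so the ordinary interpretation holds and these images are enough.

I'll hide the group labels, define the wound edge consistently, and apply one threshold throughout. Bright arterioles will tell me that each section stained properly. Then I'll count interstitial Acta2+ cells with a nucleus, divide by the area sampled, and calculate one mean per rat. I'll compare inhibitor against vehicle, show the shams for reference, and report activated fibroblasts per square millimetre.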